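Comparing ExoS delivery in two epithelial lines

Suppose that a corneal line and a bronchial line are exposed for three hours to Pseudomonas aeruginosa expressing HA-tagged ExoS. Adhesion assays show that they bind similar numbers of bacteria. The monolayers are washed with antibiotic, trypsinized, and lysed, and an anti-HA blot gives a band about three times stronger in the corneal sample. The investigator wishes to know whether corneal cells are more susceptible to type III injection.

Answering this requires a measurement of uptake. Although P. aeruginosa is mainly extracellular, lines that bind it equally can internalize severalfold different numbers. Effector contained in or secreted by those bacteria escapes trypsin and joins the band. Normalizing to cell-associated colony counts fails because they combine internal and external organisms.

Infect chamber slides using the blot's medium, dose, and duration, adding a time point before cells round. Label external bacteria with a surface antibody, then fix, permeabilize, and label all bacteria in a second color. Internal bacteria carry the second color alone. Score both classes in roughly 150 cells per condition across independent experiments.

Next, calculate corneal-to-bronchial ratios for ExoS signal, internal bacteria per cell, and external bacteria per cell. When the ExoS ratio follows the internal ratio, describe the result as greater cell-associated ExoS accompanying greater internalization. When uptake is negligible or alike, differing injection remains a reasonable explanation.

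Evidence linking bands to uptake is limited and correlative. The counts supply no correction factor and cannot exclude an additional difference in surface injection.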